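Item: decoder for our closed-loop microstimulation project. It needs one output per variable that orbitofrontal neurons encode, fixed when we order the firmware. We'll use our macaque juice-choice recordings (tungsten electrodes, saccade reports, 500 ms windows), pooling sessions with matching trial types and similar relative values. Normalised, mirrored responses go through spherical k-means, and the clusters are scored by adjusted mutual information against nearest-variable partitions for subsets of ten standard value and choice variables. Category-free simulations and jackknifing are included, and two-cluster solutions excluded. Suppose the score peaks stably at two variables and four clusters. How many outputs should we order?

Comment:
Four mirrored clusters are two axes with both signs, so the two numbers at the peak amount to a single finding. Before we turn it into firmware, we should consider whether a population carrying more variables could produce it too.

A shapeless cloud could be cut into four, but our category-free simulations address that. A few odd responses could move the peak, but jackknifing should expose them. Pooling could smear clusters, although matching trial types and relative values limits the damage. These checks support real, reproducible structure. None shows that the method counts correctly when several categories exist.

That gap matters because our candidates are strongly correlated. Across typical juice offers, the value of A tends to rise as the value of B falls, and chosen juice follows their difference. Mirroring makes anticorrelated responses neighbours, so all three can lie near one axis, with chosen value near another. Spike-count noise in 500 ms windows blurs them further. K-means could then separate the two broad bundles cleanly while dividing their members unreliably. Adjusted mutual information rewards agreement between partitions, so the coarse description could win, and win in every jackknife sample. Having excluded two-cluster solutions, we are also looking at a peak at the coarse end of what we allowed, which is where merging would push it.

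We therefore read two as a probable minimum. Offer value A, offer value B, chosen value and chosen juice are a plausible four that could yield this very result, though it does not establish them either. An output we omit cannot be added later.

We will hold the order for one test, passing synthetic populations with two, three and four known variables through the unchanged pipeline, using our actual trial types and noise. If it recovers the true counts, we order two. If larger populations also collapse to two, which we think more likely than not, we order four as a provision and leave the biological count open.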